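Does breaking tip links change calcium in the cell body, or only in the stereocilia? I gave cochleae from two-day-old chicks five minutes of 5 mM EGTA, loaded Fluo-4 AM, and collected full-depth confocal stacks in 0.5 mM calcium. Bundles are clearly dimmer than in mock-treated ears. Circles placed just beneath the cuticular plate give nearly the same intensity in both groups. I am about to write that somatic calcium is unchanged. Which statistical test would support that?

Move your circles before testing anything. They sit in a zone packed with mitochondria and vesicles that seem to sequester the dye. Those spots keep glowing after tip links break, so they can conceal a large cytosolic decrease. Short, room-temperature loading only lessens this.

View your stacks from the side, along the cell axis, and make sure the somata are not saturated. Trace intensity from bundle to base in a few mock and EGTA cells. Then draw a box starting halfway down the body and ending just inside its bottom. Start lower if spots intrude, and apply that choice to both groups. Drop extruding cells and those with splayed bundles, but keep cells that are merely dim. Divide each box's mean intensity by the mock average.

Expect the basal fluorescence to fall by about half. Trapping is an inference from how the spots look and behave, so check your own profiles: the groups should look similar at the apical puncta and separate below them.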